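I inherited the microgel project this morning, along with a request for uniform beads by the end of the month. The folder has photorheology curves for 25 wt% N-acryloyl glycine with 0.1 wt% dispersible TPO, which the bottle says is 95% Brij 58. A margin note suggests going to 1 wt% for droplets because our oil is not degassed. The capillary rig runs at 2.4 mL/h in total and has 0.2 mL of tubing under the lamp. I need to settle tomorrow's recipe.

If I follow that note, I will be adding nearly 1% detergent to a liquid I want to drip evenly. Lower interfacial tension means higher capillary and Weber numbers, and so a push toward jetting. Even the existing 0.1 wt% could wreck the size distribution without leaving a trace in those curves.

So I will go down, running films at 0.01 and 0.001 wt% and continuing until I find the lowest dependable loading. If the rheometer is booked, I will take 0.001 wt%, using 10 mg per gram of a stock made from 10 mg powder and 10 g water.

Oxygen worries me less if I keep the monomer at 25 wt% and give it time. The present coil allows only five minutes. I will wind 0.8 mL for 20 minutes and check that this covers ten gel times.

Once dripping is steady, I will size 100 beads in oil, wanting a coefficient of variation under 10%. This loading is unproven with our lamp, so I also need FTIR. Leftover monomer will send me to a longer coil first.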